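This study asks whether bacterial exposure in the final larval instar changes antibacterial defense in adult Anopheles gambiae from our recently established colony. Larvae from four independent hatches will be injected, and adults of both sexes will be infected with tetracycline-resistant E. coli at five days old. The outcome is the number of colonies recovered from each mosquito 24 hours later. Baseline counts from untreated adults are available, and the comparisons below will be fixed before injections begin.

The primary contrast will be live, tetracycline-sensitive E. coli (about 34,000 colony-forming units in 69 nL, verified by plating) against sterile LB. Heat-killed cells would avoid carryover, but they can fail to protect where live cells reduce loads by more than half. A null result with killed cells will therefore not be taken to mean that larval exposure has no effect.

Secondary groups will be untreated, given killed culture (95°C, 10 minutes), or given 1 µm carboxylate-modified microspheres (0.2% solids in PBS). Protection by live cells and beads alone would support a need for persistent stimulation, for which evidence remains limited.

Counts from tetracycline plates, covering at least ten adults per treatment, sex and hatch, will enter a negative binomial model with treatment, sex, their interaction and hatch. Failure of both live cells and beads will trigger a delivery check.

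Unchallenged adults will supply hemocyte counts and antibiotic-free platings. If hemocytes are elevated or larval bacteria remain, we will report transstadial immune activation. Conclusions will cover bacterial clearance only.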